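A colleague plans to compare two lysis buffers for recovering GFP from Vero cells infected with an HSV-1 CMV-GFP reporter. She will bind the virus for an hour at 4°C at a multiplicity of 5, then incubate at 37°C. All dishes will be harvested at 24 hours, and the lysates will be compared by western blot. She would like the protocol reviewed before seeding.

Cold-bound HSV-1 turns its reporter on over a period exceeding three hours, which causes trouble when early samples are taken close together and treated as distinct stages. For that work, 39°C and a multiplicity of 20 would tighten this reporter's onset. Her only harvest, however, comes at 24 hours, long after the onset period has ended, and both buffers will receive equivalent material. Extra heat and virus would add nothing to the comparison. She should proceed at 37°C and a multiplicity of 5, exactly as written.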